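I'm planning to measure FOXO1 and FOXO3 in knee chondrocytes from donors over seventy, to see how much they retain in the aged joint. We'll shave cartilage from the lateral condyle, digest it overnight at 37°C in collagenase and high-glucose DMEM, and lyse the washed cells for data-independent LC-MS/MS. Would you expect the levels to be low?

Between the donor and the lysis buffer, your cells live through many hours of unfamiliar conditions. Cells change under such handling, and what it takes away is easily thought never to have been there. Muscle precursors transfected in suspension with a polymer form few fibres, possibly because of stress, although the same cells fuse well when treated attached.

For chondrocytes, overnight isolation is known to lower both FOXO1 and FOXO3. So your readings will be lower than the levels in the joint, and you could blame age for a loss caused by digestion.

You're going to lyse the cells anyway, so fix them while they're still in the cartilage. Racing through with a translation inhibitor is no substitute, since proteins would keep being degraded without replacement. Immerse the fresh shavings in 0.1% paraformaldehyde for 2 hours at 4°C, then wash in PBS. Follow with an hour of 0.1% pronase and a night of 0.1% type I collagenase at 37°C. You'll still get your cells, and can read the FOXO proteins among roughly 7,000 others.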